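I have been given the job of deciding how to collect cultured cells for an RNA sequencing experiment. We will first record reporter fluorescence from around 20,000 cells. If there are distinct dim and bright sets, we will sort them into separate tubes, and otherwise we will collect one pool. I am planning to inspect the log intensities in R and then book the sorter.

The booking depends on counting peaks correctly. Default `vioplot` could have me pooling distinct cells, because it shows equal Gaussian sets about 2.5 within-set standard deviations apart as one lump, even at this cell count. I'll put the unrounded log intensities through Hartigan's dip test, `diptest::dip.test(x)`, and view them with `DataVisualizations::MDplot(x)`.

If neither reveals multiple modes, I'll note "no evidence of multimodality" and collect one pool. If the p-value is small and the plot shows dim and bright peaks, I'll record multimodality by those two methods and book a two-way sort.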